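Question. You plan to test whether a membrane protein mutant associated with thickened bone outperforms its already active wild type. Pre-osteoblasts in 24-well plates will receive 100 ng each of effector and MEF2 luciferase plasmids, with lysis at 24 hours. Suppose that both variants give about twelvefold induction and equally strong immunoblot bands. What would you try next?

Model answer. Poor expression of the mutant is the obvious worry, but the equal bands dispose of it.

More telling is that two proteins are being ranked after a day of overproduction. Surplus protein tends to erase distinctions, plausibly by outrunning whatever normally controls it. In amoebae, for instance, a brief visitor to the centrosome can look like a permanent resident when overexpressed.

Here the response has probably saturated, letting wild type catch up. The ratio would sink toward one, and a mutant three times as active could be dismissed as ordinary.

I would therefore compare them before they converge, lysing about 9 hours after adding the transfection mix. I would also titrate the effector at 24 hours, doubling from 6 ng with total DNA constant. I would take the ratio where both variants exceed the neutral control and are still rising, and repeat the immunoblot at that time and dose.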